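**Detecting partial stalling at an axon guidance choice point**

In the embryonic frog optic tract, disrupting signaling can leave many axons stopped at a turn while others reach the target. The tract, normally about equally wide at and beyond the turn, narrows by roughly half past it. Yes-or-no scores for target arrival and misrouting can pass such a brain as normal. Angle, length and axon-front scores may also miss the defect if they describe only the axons that get through.

Your best bet is to add a width ratio to your usual scores. It detects this narrowing, although it is not established as more sensitive than angle or length.

1. Treat the exposed brain before axons reach the turn (stage 33/34), and bulk-label once control axons reach the target (stage 40). Plan on roughly 15–30 brains per group, with solvent-only controls.
2. Use pilot controls to fix landmarks, tract edges and where measurement ends. Blind the lateral images.
3. Measure W1, the width at the turn, perpendicular to the tract.
4. Measure W2, the greatest width beyond the turn. Set it to zero if no axons pass, and count tracts that never reach the turn separately.
5. Calculate W2/W1 for every well-filled brain, including those with innervated targets, and compare with controls.
6. Inspect both widths and record bundling. Spreading at the turn lowers the ratio, while spreading beyond it can hide a stall.

If you have already scored treated tracts as normal, rescore those images blind with both your usual scores and the ratio. A smaller W2 with axons ending at the turn points to stalling, but check a later stage for catch-up, since delayed growth can look similar.

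Bath drugs reach both axons and surrounding tissue. To locate the effect, electroporate a dominant-negative construct into the brain at stage 28, sparing the eye, and compare with a control construct. Narrowing shows that inhibition in brain tissue is sufficient, without excluding a direct drug effect on axons.

This narrowing is known at the mid-diencephalic turn of Xenopus laevis, after 20–25 µM of the PI3K inhibitor LY294002 or brain-only dominant-negative AKT. The drug lowers transcripts for two local repellents within five hours. Their loss likely explains the stall, since knocking both down also stalls axons. Fgfr inhibition causes similar stalling there.

Check before relying on the ratio in other tracts or species. It does not count stalled axons, and is unsuitable for sparse labeling or branching tracts. Angle and misrouting scores remain right for axons that turn the wrong way.

By default, measure the width ratio alongside your usual scores before calling a tract normal.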